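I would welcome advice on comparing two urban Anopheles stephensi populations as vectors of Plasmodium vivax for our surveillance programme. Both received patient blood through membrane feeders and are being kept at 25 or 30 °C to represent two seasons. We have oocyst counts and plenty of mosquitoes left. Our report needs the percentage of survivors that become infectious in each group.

Use the remaining mosquitoes to measure how often established infections reach the glands. Equal oocyst prevalence can conceal very different infectiousness if heat also damages later stages. For laboratory falciparum malaria in Anopheles gambiae, this conversion collapses above 28 °C, but those values cannot be assumed for vivax.

Score glands daily in all four groups, continuing until prevalence stops rising so that delay is not mistaken for failure. Estimate each group's conversion as plateau gland prevalence divided by oocyst prevalence. Report establishment, conversion and timing separately, with the plateau as your infectious percentage.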